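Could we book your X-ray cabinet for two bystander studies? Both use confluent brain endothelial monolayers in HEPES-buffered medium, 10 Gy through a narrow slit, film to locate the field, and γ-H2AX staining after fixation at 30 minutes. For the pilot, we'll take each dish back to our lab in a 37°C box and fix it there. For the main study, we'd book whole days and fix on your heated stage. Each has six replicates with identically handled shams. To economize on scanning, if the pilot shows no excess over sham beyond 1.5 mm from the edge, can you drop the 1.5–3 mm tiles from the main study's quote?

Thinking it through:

Dropping those tiles works only if a negative pilot predicts a negative main study. The cells, dose, slit and fixation time match, so scattered radiation and repair should be comparable. HEPES and the warm box should limit pH and temperature drift, and the shams will account for damage from handling alone.

That leaves what happens to any signal during the thirty minutes. Whatever passes through gap junctions stays in the monolayer and should travel much the same way in both studies. But the irradiated strip can also release factors into the medium. On our stage, those would spread from a concentrated source through fairly still liquid. A small molecule diffusing at around 0.0005 to 0.001 square millimetres per second covers roughly 1.3 to 1.9 mm in that time, with a tail beyond. Foci need some minutes to form, and proteins would diffuse less far, but a response in the band you want to drop is plausible.

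In the pilot, lifting and carrying the dish will slosh the medium. The output of one narrow strip would then mix into the whole volume, possibly falling below an effective concentration everywhere. You could see only the short-range response and miss one that extends farther in an undisturbed dish. Shams cannot reveal that loss, because they have no irradiated strip, and all six replicates would share it.

I can't say whether your cells will respond that far out, but I'm fairly confident this pilot couldn't rule it out, so I'd keep the 1.5 to 3 mm tiles in the quote. If you want the pilot to decide the saving, leave its dishes untouched on our heated stage and fix them there. A convincing null under those conditions would justify dropping the tiles.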